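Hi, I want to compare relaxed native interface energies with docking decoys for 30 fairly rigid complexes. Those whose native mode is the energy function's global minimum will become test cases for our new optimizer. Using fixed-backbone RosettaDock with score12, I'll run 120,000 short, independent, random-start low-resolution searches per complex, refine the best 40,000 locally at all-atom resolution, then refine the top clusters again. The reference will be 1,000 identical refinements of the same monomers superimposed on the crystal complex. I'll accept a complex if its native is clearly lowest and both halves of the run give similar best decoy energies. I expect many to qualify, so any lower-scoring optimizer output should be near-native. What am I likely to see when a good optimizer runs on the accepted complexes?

The plan depends on whether a native that beats these decoys is really the global minimum. Fixed backbones are reasonable for fairly rigid complexes, and using the same monomers and refinement for the reference removes the obvious advantage of different starting structures. Any inaccuracy in score12 would also be harmless if the screen reliably rejected the complexes it affects.

That puts the weight on the search. The low-resolution stage saves time, but it also decides which poses the all-atom function ever sees. A pose that looks mediocre with centroid side chains, yet packs exceptionally well in full detail, may be steered away from or discarded. Local refinement is unlikely to recover it, and refining the top clusters only deepens basins already found.

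The superimposed reference also does more than locate the native. It gives that basin 1,000 attempts from an almost ideal start, whereas most competing basins get few attempts or none. Even 40,000 refinements are sparse across six rigid-body dimensions plus side-chain choices, when an ångström can separate a clash from excellent packing. The comparison therefore sets a well-explored native minimum against incompletely explored alternatives.

Agreement between halves might seem to answer this, but both halves share the same filter and search depth. They can agree closely on the best commonly reached energy while both missing rarer, deeper wells. A large native gap helps, but it places no bound on those wells, and score12 can reward extensive non-native contacts. An effective all-atom optimizer will seek out exactly what the screen missed.

I would therefore expect it to find poses far from the native that score below your reference, quite possibly for many accepted complexes, although the fraction cannot be predicted. Others should retain their native minimum. Treat acceptance as provisional, and challenge each complex with an independent all-atom global search, giving its best poses the same refinement effort as the native. Then report energy and RMSD separately, because a lower-scoring, non-native result can mean that the optimizer succeeded and the energy function failed.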